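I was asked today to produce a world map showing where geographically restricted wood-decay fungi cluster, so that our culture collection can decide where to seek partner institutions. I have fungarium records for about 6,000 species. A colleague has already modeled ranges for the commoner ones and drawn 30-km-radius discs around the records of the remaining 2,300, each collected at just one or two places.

My first thought is to total 1/area in each cell. But what does a disc measure? Mostly it tells me where a mycologist stopped. The fungus could extend for hundreds of kilometers, yet its 2,827 km² would earn about seventy times the weight of a 200,000-km² range. I would end up mapping field stations.

A minimum area of a disc or two would leave most of that problem in place. I need a correction as large as the plausible ranges, so I'll retain all species and total 1/(area + 60,000 km²) on an equal-area grid. That brings seventy down to about four.

The constant is only a visual rule of thumb borrowed from ants. I'll also try 0, 5,000, 15,000, 30,000 and 120,000, outlining the top tenth of land each time. I want the lowest setting that clears most lone discs without losing small, well-established centers. Going higher drifts toward a species count.

Before recommending regions, I'll flag those sensitive to the setting and compare the rest with smoothed record density, since some collecting bias will survive.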